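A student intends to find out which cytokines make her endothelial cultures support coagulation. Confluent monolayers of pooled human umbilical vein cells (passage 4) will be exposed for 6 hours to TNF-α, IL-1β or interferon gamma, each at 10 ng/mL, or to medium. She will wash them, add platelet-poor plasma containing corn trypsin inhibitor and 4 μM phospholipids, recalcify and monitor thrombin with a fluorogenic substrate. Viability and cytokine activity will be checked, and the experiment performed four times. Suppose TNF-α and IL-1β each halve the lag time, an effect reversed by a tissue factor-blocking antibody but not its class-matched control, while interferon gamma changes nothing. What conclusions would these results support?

Corn trypsin inhibitor blocks contact activation and the added phospholipid supplies a catalytic surface, so lag time mainly reflects tissue factor on the washed cells. Reversal by the specific antibody alone confirms that dependence. Might the response be peculiar to umbilical vein cells? Its size may vary between vascular beds, but her question concerns her own cultures, and every condition uses the same pool, so the cell source cannot explain the differences.

The results support the conclusion that TNF-α and IL-1β each make these monolayers procoagulant by increasing functional tissue factor. Interferon gamma, provided its activity check passes, has no detectable effect at 10 ng/mL over 6 hours.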